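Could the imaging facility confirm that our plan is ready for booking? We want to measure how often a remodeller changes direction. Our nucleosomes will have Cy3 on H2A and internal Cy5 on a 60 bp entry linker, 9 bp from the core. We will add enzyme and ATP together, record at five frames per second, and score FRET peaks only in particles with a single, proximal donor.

Mixed octamer labelling would normally be our first concern, but selecting one donor class deals with it. What remains is that you rely on one labelled version, with its dye headed into a crowded contact. Dyes can alter how molecules fit together. In peptide fibres, merely swapping which component carries which dye can change the apparent mixing, probably by disturbing their interactions.

Your Cy5 may resist entering the core and let the DNA slip back, inflating the reversal count. Experience differs among groups, so please test for this before booking.

Run a native sliding gel with your exact nucleosomes alongside unlabelled and exit-labelled ones, using identical linkers. If yours give a smaller shifted fraction, the peaks may be abortive attempts caused by the dye, and you should follow productive steps from the exit side. Then book channels for nucleosomes alone, enzyme only, enzyme with a non-hydrolysable analogue, and enzyme with ATP. Binding by itself can yield around half the rise and reset just as often, so neither feature proves ATP-driven movement.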